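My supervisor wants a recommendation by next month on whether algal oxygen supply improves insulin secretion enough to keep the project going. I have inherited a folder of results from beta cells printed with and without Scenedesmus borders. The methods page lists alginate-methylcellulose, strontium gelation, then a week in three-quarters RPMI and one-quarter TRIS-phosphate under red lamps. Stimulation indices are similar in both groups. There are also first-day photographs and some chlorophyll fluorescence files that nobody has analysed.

I can only conclude that algae offer no benefit if they were alive. The methods show no stop between gelation and the RPMI blend, and that route can cause a gradual die-off that first-day photographs would miss.

First I will open the fluorescence files and compute (Fm′ − F)/Fm′, with F the steady signal in the light and Fm′ its height under a saturating flash. Values near zero late in the week would mean the idea never had a fair test.

For the repeat, the essential change is five minutes fully immersed in TRIS-phosphate, nitrate version, beginning the moment the strontium comes off. The blend goes on afterwards. I must resist shortening this to a swill, which would forfeit most of the benefit. Since it is proven for only one strain, I will track yield through the week against unsoaked borders and borders living in algal medium.

I also need live/dead counts for the beta cells, with and without immersion, because a few survivors can produce a respectable stimulation index. My recommendation will rest on secretion from wells where the algae demonstrably make oxygen.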